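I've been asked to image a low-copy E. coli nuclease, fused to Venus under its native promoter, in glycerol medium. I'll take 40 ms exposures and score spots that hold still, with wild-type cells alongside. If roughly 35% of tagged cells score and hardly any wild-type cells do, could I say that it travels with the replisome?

My blank omits the label altogether, so anything the label does unaided will look specific. Cytometrists meet this when mast cells bind antibodies indiscriminately: a tube without those antibodies can't reveal it.

Wild-type cells likewise show me only autofluorescence and noise, and I could invent a replisome partner. Free Venus from a weak promoter can give motionless foci at fork-like positions in about 30% of cells. Not every lab finds this, so I need my own figure.

I'll delete the nuclease sequence from the fusion, keep its expression signals, and compare across independent experiments. A few points' difference won't convince me. I'll also require an excess over non-replicating cells, and image three-copy DnaX and single-copy HolA to learn what I can detect.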